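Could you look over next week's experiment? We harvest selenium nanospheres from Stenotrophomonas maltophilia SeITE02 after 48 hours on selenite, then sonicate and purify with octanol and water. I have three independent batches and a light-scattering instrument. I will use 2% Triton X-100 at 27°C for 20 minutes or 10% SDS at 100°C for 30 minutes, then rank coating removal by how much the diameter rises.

You are using diameter to stand in for cap loss, which could reverse your ranking. Triton can produce the larger aggregates while removing less of the lipid-rich cap. With SDS, even your strain may show either no clear size change or stepwise growth as cap departs, and the cause is unresolved.

1. Add untreated portions and SDS portions boiled for 0 and 10 minutes. Keep purification and two water washes identical, and measure in triplicate.
2. Rank removal chemically, keeping pellets and supernatants apart. Measure protein by filter-paper Coomassie (595 nm), extracted lipid by sulfo-phospho-vanillin (540 nm), and particle-bound carbohydrate by phenol-sulfuric acid (490 nm). Match the sugar standards' background using synthetic selenium nanoparticles.
3. Compute 1 − treated/untreated from contents per milligram of dry particles.
4. Rank aggregation independently, using diameter, polydispersity and zeta potential in water. Check several electron microscopy fields, especially when distributions broaden.

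Evidence across laboratories is inconsistent, so treat Triton-induced growth as a prediction for these batches to test.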